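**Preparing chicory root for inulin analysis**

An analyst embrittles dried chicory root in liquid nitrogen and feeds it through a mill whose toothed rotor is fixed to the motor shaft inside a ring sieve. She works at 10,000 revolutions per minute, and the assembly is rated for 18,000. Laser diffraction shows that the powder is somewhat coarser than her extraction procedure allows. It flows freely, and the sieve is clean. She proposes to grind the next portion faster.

The size distribution from such a mill arises as particles are struck by the teeth and sheared against the sieve until they can pass through. Raising the speed makes those collisions more energetic and generally gives a finer product.

Speed calls for more caution when a loose impactor is shuttled by magnetic coils. There, the finest powder can come at an intermediate rate, possibly because rapid field reversal cuts the stroke short, and rates must be compared before time is adjusted. This analyst's rotor, however, is fixed to its shaft and turns continuously. It has no stroke to leave unfinished, and the use of liquid nitrogen does not change that.

She should go ahead and increase the speed within the rated limit, keeping the root cold and feeding it slowly. She then remeasures the mean and 90th-percentile diameters against her specification. If the powder is still too coarse, she fits a finer sieve. Once it passes, she records the speed, sieve and feed rate for routine use.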